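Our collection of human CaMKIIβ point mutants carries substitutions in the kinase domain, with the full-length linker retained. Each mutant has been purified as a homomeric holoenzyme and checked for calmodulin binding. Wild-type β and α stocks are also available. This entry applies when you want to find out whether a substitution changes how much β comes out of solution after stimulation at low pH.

1. Clear every stock at 100,000 × g for 45 min at 4 °C. Gentler clearing can leave aggregates that would contaminate the assay pellet.
2. Induce clustering of 0.5 µM kinase with 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP in low-salt buffer (pH 6.4, 5 min, room temperature).
3. Pair each reaction with a pH 7.4 EGTA control lacking calcium, calmodulin and ADP, because some free holoenzyme will also sediment.
4. **Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C.** This choice matters most. Clusters of β, probably being smaller or looser, largely escape the customary 16,000 × g, so even wild type could appear unresponsive.
5. Record pellet/(pellet + supernatant) for each tube and the induced-to-control ratio, so that background stays visible. Expect β to respond less than α.
6. Run duplicates at 16,000 × g to see whether any mutant forms large clusters. Include α to confirm induction, although its pelleting cannot show that β clusters were captured.
7. If controls mostly sediment, recheck the stock and try a shorter run. These settings work but have not been optimized.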